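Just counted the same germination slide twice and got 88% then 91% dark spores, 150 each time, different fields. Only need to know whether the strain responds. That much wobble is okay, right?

Yes, that's fine. With 150 spores at around 90% dark, sampling alone gives a standard error of about 2.5 percentage points per count, so 88% and 91% agree well.

As long as the starting spores or your no-germinant control were mostly bright, the strain clearly responds. Record it as about 90% of 300 spores from one slide, with no need to count again.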